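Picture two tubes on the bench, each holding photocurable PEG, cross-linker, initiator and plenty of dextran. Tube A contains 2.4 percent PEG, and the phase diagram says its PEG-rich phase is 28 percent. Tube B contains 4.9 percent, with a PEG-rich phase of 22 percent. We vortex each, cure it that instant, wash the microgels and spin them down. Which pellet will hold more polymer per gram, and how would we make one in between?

You should bet on B. The diagram favors A, but it describes equilibrium, and we gelled a freshly churned mixture whose phases were probably partly homogenized. What counts is PEG across the whole tube. For an intermediate pellet, add a third concentration, measure polymer per wet mass by thermogravimetry, and interpolate along a straight line against overall PEG, allowing an intercept. Pack consistently and always cure promptly, as lengthy standing pushes the content up. This rule has only modest support, so test it: changing the tie-line at fixed overall PEG should change little.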